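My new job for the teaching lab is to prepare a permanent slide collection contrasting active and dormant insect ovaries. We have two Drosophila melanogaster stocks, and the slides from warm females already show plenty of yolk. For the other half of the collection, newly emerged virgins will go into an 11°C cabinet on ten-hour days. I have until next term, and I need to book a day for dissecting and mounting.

The natural choice is to leave them for two months so that they shut down thoroughly. But arrest loosens even in constant cold. Roughly half should carry yolk at one to two weeks, the fewest near three, and about half again at six to nine. I will provisionally book week three. Because that timing is thinly documented and stocks differ, I will first score four vials of ten per stock at weeks 0, 1, 2, 3, 4, 6 and 9, counting females with any chamber at stage 8 or beyond. Each stock gets mounted at its own minimum.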